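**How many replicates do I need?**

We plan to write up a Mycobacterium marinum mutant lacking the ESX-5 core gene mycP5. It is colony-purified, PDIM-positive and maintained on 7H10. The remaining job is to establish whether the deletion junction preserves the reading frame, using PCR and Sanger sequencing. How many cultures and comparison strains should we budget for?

**Best answer.** A strain that survives losing a normally essential gene has been filtered for ways of coping, and that can distort later measurements. Something similar probably happens in T cells carrying an HIV reporter, where silent copies persist as expressing cells are outgrown. In ESX-5 mutants the filter favours leaky outer membranes, even with PDIM present, which confuses growth and uptake comparisons.

Your strain may well be leaky. To mislead you, though, the leak would have to influence your readout, and you are only reading a junction in extracted DNA. Its sequence is the same however permeable the cell was.

Budget for one culture. Amplify across the junction with a proofreading polymerase, including parental DNA and a no-template control. Sequence both strands, align the reads with the parental gene, and check that the net number of bases removed is divisible by three.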